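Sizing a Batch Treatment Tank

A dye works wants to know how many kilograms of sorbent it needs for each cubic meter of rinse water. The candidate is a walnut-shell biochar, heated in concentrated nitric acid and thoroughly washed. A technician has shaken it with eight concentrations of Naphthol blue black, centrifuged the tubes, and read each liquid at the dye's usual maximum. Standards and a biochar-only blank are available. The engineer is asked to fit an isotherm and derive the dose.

Most people would first subtract the blank and fit the resulting concentrations. That could undersize the dose. Even well-washed, nitric-oxidized biochar can release fragments that apparently bind dissolved dye, moving its band roughly 35 nm toward the red and mimicking removal. The blank corrects only the fragments' own color. Evidence across biochars is thin, so scan your supernatants before calculating any uptake. Fit the isotherm only if their blank-corrected peak position and shape match dye alone, and dye added to solid-free biochar leachate reads like the standards. Otherwise, withhold the dose until a separately validated method supplies the concentrations.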